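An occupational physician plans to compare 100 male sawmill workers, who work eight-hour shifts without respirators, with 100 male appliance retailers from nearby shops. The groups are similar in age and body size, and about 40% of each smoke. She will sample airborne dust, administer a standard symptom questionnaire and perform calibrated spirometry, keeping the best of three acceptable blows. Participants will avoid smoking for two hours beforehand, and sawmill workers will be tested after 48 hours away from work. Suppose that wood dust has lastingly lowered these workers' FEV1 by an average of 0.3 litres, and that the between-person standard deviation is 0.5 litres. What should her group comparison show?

FEV1 measures the volume forcibly exhaled in one second and depends strongly on sex, age, height and smoking. These could mimic a dust effect if they differed substantially between groups, but here they are balanced, and modest differences in smoking or job history are unlikely to approach 0.3 litres. Testing after 48 hours away also minimises temporary shift effects.

With 100 men per group, the standard error of the difference is 0.5 × √(2/100), or 0.07 litres, giving about 99% power at the 5% level. She should find mean FEV1 clearly lower in the sawmill workers, by about 0.3 litres, with a 95% confidence interval of roughly 0.16–0.44 litres.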